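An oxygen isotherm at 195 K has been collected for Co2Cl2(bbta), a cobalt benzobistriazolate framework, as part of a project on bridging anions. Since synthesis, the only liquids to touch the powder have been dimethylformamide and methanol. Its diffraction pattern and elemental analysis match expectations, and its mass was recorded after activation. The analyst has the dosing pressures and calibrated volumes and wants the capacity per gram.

Divide the amount adsorbed by the activated mass, as usual.

The instrument admits a known quantity of oxygen and uses the equilibrium pressure, volumes and temperatures to determine how much remains as gas. Conservation of matter gives

n(adsorbed) = n(admitted) − n(remaining), and q = n(adsorbed)/m.

If a fraction f of the mass m were nonporous, q would fall short of the framework's true capacity by roughly that fraction.

This matters when the chloride is converted to Co2(OH)2(bbta) with KOH, which can also generate Co(OH)2, probably by extracting framework cobalt. That conversion is better done with three 24-hour, room-temperature soaks in fresh 1 M aqueous ammonia, each at 1 mL per mg. Findings on this are mixed across laboratories, so anyone doing it should check the product's diffraction pattern and composition.

This powder, however, has never met a hydroxide bath, and its analyses give no reason to suspect extra mass. Take f ≈ 0, apply the ordinary free-space correction, and report q in mmol/g with the temperature and pressure.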